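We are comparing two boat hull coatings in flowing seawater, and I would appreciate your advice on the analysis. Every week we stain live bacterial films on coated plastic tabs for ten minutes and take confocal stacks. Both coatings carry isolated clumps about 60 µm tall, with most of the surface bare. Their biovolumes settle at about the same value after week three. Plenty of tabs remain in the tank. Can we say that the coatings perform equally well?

The standard comparison totals fluorescent voxels, which works only if clumps light up throughout. Large ones may show just a rind, even on mostly bare surfaces, so coatings carrying quite different loads can appear tied.

1. Check vertical sections in both directions through the largest clumps, for each coating and week.
2. On the most fouled tabs, extend staining until the centers gain no more brightness. Include sterile coated tabs for background.
3. Cut each new tab in two. Image one part, and sonicate, scrape, and rinse the other into filtered seawater, checking that recovery disperses cells without damaging them.
4. Measure total and intact cells by flow cytometry, and subtract ATP in a 0.1 µm filtrate from total ATP, using standards in seawater. Multiply concentrations by pooled volume and divide by sampled area.
5. Where clumps are hollow, rank the coatings by counts and ATP. Report biovolume both before and after filling outlines slice by slice.

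Images alone cannot prove that dye failed to enter, since attenuation and true voids look similar. Test both staining changes and filling against your counts.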